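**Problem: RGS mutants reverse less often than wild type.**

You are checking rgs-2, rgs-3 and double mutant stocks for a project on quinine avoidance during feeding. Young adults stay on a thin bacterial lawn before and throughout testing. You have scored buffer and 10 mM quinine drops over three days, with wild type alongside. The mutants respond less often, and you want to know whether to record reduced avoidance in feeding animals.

**Assessment:** Low responses can mislead when RGS mutants are tested after removal from food. They then pass from apparent insensitivity to hypersensitivity, at roughly 30 minutes for the singles and 45 to 60 for the double, although those figures are only provisional. In that design, even a shared wait can catch strains on opposite sides of the switch, so every genotype needs a series lasting at least an hour, with wild type at each point.

Your animals never leave the lawn, and your question concerns feeding worms. No deprivation is under way to carry the strains through that switch. The ordinary comparison is appropriate.

**Action:** Confirm that buffer rarely triggers reversals, that the mutants can back up normally and that ages and lawns were comparable. Calculate each strain's fraction reversing within four seconds, subtract the wild-type fraction and give a confidence interval that accounts for testing day. If the interval lies below zero, record reduced avoidance of 10 mM quinine on food. No additional waiting times are needed for that conclusion.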